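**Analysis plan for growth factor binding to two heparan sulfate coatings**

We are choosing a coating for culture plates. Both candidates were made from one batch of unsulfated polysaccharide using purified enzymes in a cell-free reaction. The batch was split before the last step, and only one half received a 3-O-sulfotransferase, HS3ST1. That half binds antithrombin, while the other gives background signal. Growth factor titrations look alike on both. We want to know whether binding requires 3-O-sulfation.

A blank antithrombin signal can mislead when heparan sulfate comes from knockout cells, which may carry 3-O-sulfated motifs that the probe does not recognize. Our chains began unsulfated, and the untreated half never met an enzyme able to add that group. Its history establishes the absence of 3-O-sulfate, so we will compare the curves in the ordinary way.

1. Confirm that similar amounts of each polymer are attached to the wells.
2. Subtract the signal of blocked, uncoated wells at each growth factor concentration.
3. Fit each independent titration to signal = Bmax × concentration / (apparent Kd + concentration), and check that the curves approach a plateau.
4. Report the ratios of apparent Kd and of Bmax between coatings, with 95% confidence intervals to show how large a difference the data still allow.

If the untreated polymer supports comparable specific binding, we will conclude that this growth factor does not require 3-O-sulfation to bind the coating. No search for residual 3-O-sulfate is needed, and the simpler material can advance to culture testing.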